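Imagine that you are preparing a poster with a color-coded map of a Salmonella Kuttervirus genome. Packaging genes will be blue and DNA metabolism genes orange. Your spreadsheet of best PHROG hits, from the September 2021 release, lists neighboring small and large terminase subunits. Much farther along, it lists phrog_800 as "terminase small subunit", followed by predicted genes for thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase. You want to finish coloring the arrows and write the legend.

A spreadsheet like this arises when software matches each protein to a family and copies that family's name. Any naming error travels to every member.

**1. Which arrow deserves a second look, and why?**

The phrog_800 arrow does. The small terminase is normally a single role, and the gene beside the large subunit already fills it. A high score would not settle the matter, as it measures resemblance to the family without testing the name.

**2. What evidence should decide its color?**

Use structural hits together with neighboring genes, since position alone is insufficient. Build its profile with HHblits against UniRef30 and search pdb70. Take the first hit above 80% probability with an E-value below 1e-3, and confirm that it spans most of the protein. This family matches deoxynucleoside kinases, which fits the three nucleotide metabolism genes that follow it.

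**3. What belongs on the poster?**

With that broad match confirmed, color the arrow orange and label it "putative deoxynucleoside kinase", as its activity has not been shown experimentally. In the legend, give the original label, the PHROG release and your evidence.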